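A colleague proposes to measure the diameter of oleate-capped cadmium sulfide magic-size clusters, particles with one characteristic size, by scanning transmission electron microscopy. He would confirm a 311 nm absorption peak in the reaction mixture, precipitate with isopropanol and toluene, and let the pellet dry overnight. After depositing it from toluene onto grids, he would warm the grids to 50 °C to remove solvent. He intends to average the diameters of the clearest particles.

His only spectrum would precede both the precipitation and the warming. In these clusters, isopropanol and toluene purification sometimes creates ordinary quantum dots, and choosing the clearest particles would favor any larger dots. Also, in toluene the 311 nm structure converts to one absorbing at 322 nm at about 45 °C. Dry powder can switch as well, so the grid treatment needs testing.

Different labs see different outcomes, and he should establish his own. He should redisperse some dried pellet, scan immediately and compare with the mixture. He should then put a larger deposit through the same warming and waiting as the grids, and scan that after the imaging session.

A rise at 322 nm relative to 311 nm means trying unheated grids and retesting. New absorption past both peaks suggests dots. Rapid vacuum drying is the first thing to try, though it may not suffice. Making the clusters with phenylacetic acid is a workable alternative, subject to the same comparisons. I would approve imaging from a preparation that passes, with particles counted regardless of clarity.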